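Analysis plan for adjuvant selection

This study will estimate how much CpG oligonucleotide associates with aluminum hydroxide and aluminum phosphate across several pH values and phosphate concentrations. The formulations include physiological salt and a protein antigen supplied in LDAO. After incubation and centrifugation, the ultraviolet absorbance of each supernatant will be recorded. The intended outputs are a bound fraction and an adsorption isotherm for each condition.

CpG can leave a supernatant without binding to aluminum. LDAO at 0.05% can remove it, probably as a precipitate, even at pH 7 in physiological salt with nothing visible. Counting all missing CpG would overstate adsorption, while relying on a detergent-containing control could bias estimates either way. Evidence is limited and inconsistent between laboratories, so we will test for this loss in our own buffers.

**Recovery.** We will total the LDAO from all stocks. At each pH, aluminum-free CpG will undergo the full process with no LDAO, the carryover level and the full buffer level. Using matched blanks, we will divide each supernatant concentration by the detergent-free value.

**Binding.** Only conditions with complete recovery, within replicate error, will contribute isotherms or bound fractions, calculated as 1 − (sample concentration/control concentration). Failing conditions will be repeated with less LDAO, provided the antigen stays soluble.

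**Interpretation.** We will measure adjuvant zeta potential without CpG. Partial depletion with a negative adjuvant will be investigated first as detergent incompatibility. Recovery will be rechecked with antigen present and during storage.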